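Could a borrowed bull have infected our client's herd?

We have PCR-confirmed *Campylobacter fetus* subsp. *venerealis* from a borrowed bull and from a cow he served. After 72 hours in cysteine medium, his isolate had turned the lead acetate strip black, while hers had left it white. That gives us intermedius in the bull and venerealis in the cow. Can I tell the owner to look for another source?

Assigning biovars at 72 hours is customary, but roughly a fifth of intermedius isolates are still negative then, so your mismatch may be false. Keep the cow's culture microaerobic at 37 °C and reread it at five days, which catches most slow H₂S producers. Blackening means intermedius. If it stays white, run the L-cysteine transporter PCR, where 714 bp indicates intermedius and 310 bp indicates venerealis. That also checks the longer reading, for which evidence is limited. Don't exclude the bull meanwhile, although matching biovars would not prove transmission.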